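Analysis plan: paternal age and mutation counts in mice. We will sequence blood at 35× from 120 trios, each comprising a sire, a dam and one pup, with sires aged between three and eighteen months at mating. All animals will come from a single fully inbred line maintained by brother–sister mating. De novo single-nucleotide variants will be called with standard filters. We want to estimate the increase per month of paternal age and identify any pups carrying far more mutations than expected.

Counts will be analysed directly after routine sample and read quality control.

In human blood trios, extreme counts need additional scrutiny because a parent's blood can lose one allele across a chromosomal region. Wherever that parent was heterozygous and transmitted the lost allele, the child appears to have a new variant, and hundreds of false calls accumulate. This requires the parent's two chromosome copies to differ at many sites. Our parents are fully inbred, so their copies are essentially identical. Losing either one, by deletion or by a copy-neutral event, leaves the same sequence to be read and cannot conceal a block of inherited variants.

We will therefore regress counts on sire and dam age using a negative binomial model with an identity link. High outliers will be identified from studentized residuals, using a t distribution with 117 degrees of freedom and P < 0.05/120. We will report the sire coefficient as additional mutations per month and take any outlying pups forward as hypermutation candidates for phasing and signature analysis.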